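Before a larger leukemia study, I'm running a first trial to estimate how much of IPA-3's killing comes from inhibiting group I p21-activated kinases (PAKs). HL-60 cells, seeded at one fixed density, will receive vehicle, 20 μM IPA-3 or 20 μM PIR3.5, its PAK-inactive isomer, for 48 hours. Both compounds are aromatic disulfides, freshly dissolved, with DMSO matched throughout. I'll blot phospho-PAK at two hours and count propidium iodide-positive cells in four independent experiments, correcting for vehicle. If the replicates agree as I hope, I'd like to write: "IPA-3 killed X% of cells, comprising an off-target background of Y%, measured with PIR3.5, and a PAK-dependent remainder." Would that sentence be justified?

Let's picture the result you're hoping for. If PAK inhibition does much of the killing, IPA-3 lowers phospho-PAK at two hours and kills many cells by 48, while PIR3.5 does little of either. Now, if PAK has nothing to do with the deaths, could we still see that?

Solvent, stock age and seeding density are matched, so I'm not worried about those. The disulfide is more troublesome. IPA-3 inhibits PAK through covalent chemistry, and at 20 μM it can also plausibly react with other protein thiols and drain glutathione. PIR3.5 is supposed to measure that damage, but it only does so if it causes the same amount. Moving the substituents around an aromatic disulfide can change its reactivity, uptake and lifetime in medium. The very change that makes it inactive against PAK could make it gentler on other targets too, and equal concentrations don't establish otherwise.

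So IPA-3 could inhibit PAK and separately kill through thiol stress, with PIR3.5 doing less of both. Would the blot catch that? No, phospho-PAK would fall either way. Four agreeing experiments would make the difference precise without telling us its cause.

Even with matched off-target chemistry, the subtraction assumes that the two kinds of killing add. If PAK inhibition only kills cells already under oxidative stress, there aren't separate shares to assign. And your remainder isn't a safe minimum for the PAK contribution, since it could be entirely off-target.

That means the sentence wouldn't be justified, however well the replicates agree. I'd run the trial, but write, if the data bear it out: "IPA-3 reduced PAK phosphorylation and killed X% of cells, compared with Y% for PIR3.5; the contribution of PAK inhibition remains undetermined." Before building the larger study on PAK, test whether a chemically unrelated, non-disulfide group I inhibitor kills these cells at comparable, sustained phospho-PAK suppression. That would strengthen or weaken the case for PAK, though it still wouldn't turn the remainder into a PAK-dependent percentage.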